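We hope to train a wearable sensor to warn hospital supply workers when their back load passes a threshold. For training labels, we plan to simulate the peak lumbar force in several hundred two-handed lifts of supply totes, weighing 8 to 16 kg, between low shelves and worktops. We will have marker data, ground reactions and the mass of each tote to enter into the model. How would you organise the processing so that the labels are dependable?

A simulated lumbar force is calculated from body motion and the external loads you supply. Given only a tote's mass, the model takes its whole weight, even while a shelf may be bearing part. That is the likely reason why, in symmetric 15 kg box lifts, table-height peaks run about a fifth to a quarter high and peak times shift, while low-shelf pickups can be correct. Your sensor could learn that uneven bias and raise false alarms at worktops.

Other masses need checking, and findings are not uniform across labs. Pilot your lightest and heaviest totes at both heights, viewing L5/S1 force alongside the vertical pelvis residual, the extra force required to balance the model. Where it exceeds 5% of peak net external force at a peak, the mass-based label is unverified and should be compared with measured loads.

For the main collection, use one tote with adjustable ballast and six-axis load cells in its handles. Supply their forces, moments and application points in laboratory coordinates, entering no tote mass. Label pickup and placement peaks separately, and train the sensor on those values.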